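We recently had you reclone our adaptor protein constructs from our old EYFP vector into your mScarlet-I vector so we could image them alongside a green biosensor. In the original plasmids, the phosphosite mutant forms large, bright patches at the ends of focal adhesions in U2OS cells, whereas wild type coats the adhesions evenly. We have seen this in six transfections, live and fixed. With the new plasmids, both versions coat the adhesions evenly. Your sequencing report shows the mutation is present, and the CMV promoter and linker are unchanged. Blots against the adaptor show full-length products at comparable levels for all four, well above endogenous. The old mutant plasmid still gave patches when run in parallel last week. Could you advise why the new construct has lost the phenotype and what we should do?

The likeliest explanation is that the patches depended on EYFP. It dimerizes weakly, whereas mScarlet-I is monomeric, and an overexpressed adaptor packed into adhesions can be concentrated enough for the tag to crosslink it into larger assemblies. The mutation may really alter binding or turnover, with EYFP amplifying that into patches. This would explain both the clean wild type and the reproducibility. Your sequencing, blots and parallel control argue against a cloning or general expression problem.

Less likely, mScarlet-I could be hindering a real interaction, or the green biosensor could be suppressing the patches if it was present only with the new plasmids.

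We suggest this order:

1. If you have not already, image the mScarlet-I pair without the biosensor. If patches return, reduce or change the biosensor.
2. Make the monomerizing A206K substitution in both original EYFP plasmids, after checking that your vector lacks it. This is the most informative test, since it changes only the dimer interface. Loss of patches would implicate dimerization.
3. Compare all three pairs in parallel, with the same coating and time after plating. Score about 30 to 50 cells per construct, blind, in three transfections. Compare similar expression per cell, using adaptor immunostaining because yellow and red intensities are not comparable.
4. Express untagged wild type and mutant, and stain for the adaptor and another adhesion marker such as paxillin or vinculin. Patches here would show that the mutant needs no tag to form them. In that case, try mScarlet-I at the other terminus or with a longer linker.

If both the A206K and untagged mutants coat adhesions evenly, keep the mScarlet-I constructs and treat the patches as tag dependent. The phosphosite could still matter, so compare exchange by FRAP and adhesion lifetimes, ideally at near-endogenous levels in knockout or depleted cells.

We would avoid returning to EYFP for the biosensor work, as its emission also overlaps heavily with green.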